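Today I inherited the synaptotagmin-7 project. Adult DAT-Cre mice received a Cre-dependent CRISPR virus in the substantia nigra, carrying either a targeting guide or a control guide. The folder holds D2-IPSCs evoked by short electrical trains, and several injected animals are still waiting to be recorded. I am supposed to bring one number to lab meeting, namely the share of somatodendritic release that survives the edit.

These currents arise when an electrode fires nearby processes and the released transmitter reaches D2 receptors. Some of those processes are norepinephrine axons, which our edit never touches. Their input would be easy to overlook in controls, yet it might be half of what the edited animals retain. The folder alone will therefore probably give me too high a number. Support for "half" is slim, so I will measure it here.

For both guides, I need three averaged peaks at baseline (B), then three after about eight minutes of 1 µM UK14,304 (U), which quiets those axons through α2 autoreceptors. I will finish with eight minutes of 1 µM idazoxan, because without recovery I cannot exclude rundown.

My number is 100 × mean U(edited) / mean U(control), calculated from mouse averages and shown next to the baseline ratio. If the input really is spared, B − U should be similar for both guides.

I will present it as drug-resistant transmission. Unedited neurons or persisting protein could still explain the remainder.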